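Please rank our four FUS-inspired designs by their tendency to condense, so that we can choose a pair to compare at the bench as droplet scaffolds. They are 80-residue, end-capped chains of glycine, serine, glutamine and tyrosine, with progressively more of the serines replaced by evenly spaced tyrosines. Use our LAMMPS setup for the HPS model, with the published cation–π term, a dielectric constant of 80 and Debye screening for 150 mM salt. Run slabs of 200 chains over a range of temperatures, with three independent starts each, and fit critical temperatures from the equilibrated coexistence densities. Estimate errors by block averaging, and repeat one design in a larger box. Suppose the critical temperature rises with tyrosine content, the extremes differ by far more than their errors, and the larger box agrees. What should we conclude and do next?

The first thing I need to know is what could produce this trend in the model. These capped chains have no charges, arginine or lysine, so the cation–π term and the screened electrostatics contribute nothing. The ranking comes from the short-range HPS attraction, in which tyrosine is larger and stickier than serine. A rising critical temperature is therefore close to built in. It says nothing about salt dependence and cannot independently confirm an aromatic mechanism.

Does that make the order wrong? I doubt it. The real chains also lack cations, so the idle terms are rightly idle, and replacing serine with tyrosine should strengthen their association in water too. HPS treats aromatic contacts and hydrogen bonding crudely, which would worry me if I were comparing different kinds of substitution or subtle patterns. With one substitution repeated at even spacing, I expect that weakness to affect the size of the gaps more than their direction.

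Nor do I see a numerical reason to hesitate. Independent starts and a separation far beyond the block errors make poor sampling unlikely, and the larger box argues against a serious size artifact. Neighboring designs with overlapping errors would remain unresolved, but that does not affect the extremes. I am much less sure how the simulated temperatures map onto real ones, or whether the richest design stays liquid, since this model cannot form the ordered structures that might harden it. More slabs would settle neither question.

I would conclude that predicted condensation increases with tyrosine content and take the lowest- and highest-tyrosine designs to the bench without further simulation. There I would compare their saturation concentrations in the same buffer at the same temperature, watching whether the condensates round up and fuse as a droplet scaffold should.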